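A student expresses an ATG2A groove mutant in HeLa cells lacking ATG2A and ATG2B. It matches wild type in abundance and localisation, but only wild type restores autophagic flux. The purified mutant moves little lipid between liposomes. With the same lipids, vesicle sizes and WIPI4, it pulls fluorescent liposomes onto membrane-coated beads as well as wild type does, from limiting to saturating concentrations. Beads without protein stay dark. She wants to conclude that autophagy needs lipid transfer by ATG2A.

She should go ahead and write that her data support a requirement for lipid transfer.

**Question 1. When would failed rescue be too little to support that conclusion?**

It would fall short if the mutant's ability to tether membranes were reduced or unknown. ATG2A holds two membranes together as well as passing lipids between them, and one mutation may damage both activities. Normal abundance and localisation would not reveal this, since a protein can arrive at one membrane and fail to catch the other.

**Question 2. Which observation removes that concern here?**

Her exact mutant brings liposomes onto the beads normally, under the conditions used to measure transfer. The match holds when protein is limiting, so saturation is not concealing a weakness. The dark control beads show that capture depends on the protein.

**Question 3. How should she report the result?**

She can write, "A mutant that retains tethering but transfers lipid poorly failed to restore flux, supporting a requirement for ATG2A-mediated lipid transfer." She needs no further tethering experiment or caveat.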